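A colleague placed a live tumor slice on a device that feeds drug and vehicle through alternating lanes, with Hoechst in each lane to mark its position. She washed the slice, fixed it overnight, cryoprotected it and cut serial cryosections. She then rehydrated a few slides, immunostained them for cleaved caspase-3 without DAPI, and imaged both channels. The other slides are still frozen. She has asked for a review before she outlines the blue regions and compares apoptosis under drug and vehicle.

Staining first and imaging everything together is the usual routine, but it can destroy the record of delivery. Hoechst can stay localized through fixation and sectioning, then spread to all nuclei once the section is wet. Her blue regions may therefore be much too wide. Leaving out DAPI does not prevent this, and neither would a quick first image in PBS.

She should take the map from the frozen slides while they are dry.

1. Choose sections cut perpendicular to the lanes, including neighbors of those already stained. Retrieve any photograph of the dye in the intact slice.
2. Warm the slides in a closed box with desiccant to guard against condensation, then air-dry them in the dark.
3. **Image each whole section with no buffer, mountant or coverslip.** Capture Hoechst and the tissue outline, and confirm that the lanes and labeled delivery surface are visible.
4. Immunostain those sections. DAPI is now acceptable.
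5. Align each stained image to its dry image by edges and holes, never by the caspase signal. Pair the slides she has already stained with adjacent dry sections.
6. Mark lane centers on the dry image and transfer them. Divide caspase-positive area by tissue area in strips of equal width and depth, then compare drug with vehicle.

The bands should match the device spacing and any intact-slice photograph, and alignment error should be much smaller than a strip's width. She should not count the gaps as untreated, since reagents can travel hundreds of micrometers sideways. Running the highest dose through an isolated lane will show how far the response extends and what spacing she needs.

The spreading is a qualitative observation of unknown speed. Residual dye entering dead, permeable cells is the likely but untested cause. Imaging one spare section before and after wetting will show whether her material is affected.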